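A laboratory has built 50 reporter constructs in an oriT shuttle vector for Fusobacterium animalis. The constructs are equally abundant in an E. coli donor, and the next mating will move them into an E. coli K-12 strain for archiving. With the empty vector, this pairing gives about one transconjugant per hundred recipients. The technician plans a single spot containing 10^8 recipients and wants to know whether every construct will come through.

Each transfer samples one of k constructs. After n independent transfers, a particular construct is missing with probability approximately exp(−n/k), so the chance of any omission is at most k × exp(−n/k). Setting this to 0.05 gives n = k × ln(20k), about 345 here.

When F. animalis is the recipient, frequencies of 10^-8 to 10^-7 make that target demanding and justify ethanol pretreatment and billions of cells. This recipient is E. coli, and 10^8 × 0.01 predicts a million transconjugants. The ordinary untreated spot is ample.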